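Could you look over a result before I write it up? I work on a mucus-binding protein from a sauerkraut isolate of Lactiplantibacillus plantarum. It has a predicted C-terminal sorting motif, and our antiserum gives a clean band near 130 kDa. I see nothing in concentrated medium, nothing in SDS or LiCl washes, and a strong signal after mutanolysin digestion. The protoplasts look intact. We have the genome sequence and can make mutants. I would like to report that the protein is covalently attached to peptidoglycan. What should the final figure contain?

The figure needs a strain in which sortase cannot attach your protein. Washes break only some non-covalent interactions, and digesting the wall also frees proteins that are tightly bound or trapped. Your entire pattern can therefore occur in cells with no sortase, although how often is unknown. Intact protoplasts argue against lysis but do not identify the bond.

1. Delete every sortase gene, or mutate the protein's sorting motif. This matters most. Check the genome, because a pilus sortase could remain active after you remove the housekeeping enzyme. Also delete the target in a separate strain to validate your antiserum.
2. Grow the strains in parallel and collect their medium.
3. Treat separate cell aliquots with 0.5% SDS at 25 °C for 90 minutes, 1 M LiCl at 42 °C for one hour, buffer alone, and mutanolysin in 0.5 M sucrose with protease inhibitors. Keep both washes, since they release different proteins.
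4. Load equal cell equivalents, calculated as optical density multiplied by culture volume. Confirm that the washes release a known non-covalently bound protein.
5. Compare the strains in every fraction. Movement into the medium or washes in the mutant supports sortase-dependent anchoring, even if plenty remains in the digest.
6. If the patterns match, fractionation cannot decide. Test whether the protein stays with purified walls after boiling in SDS, or identify the peptidoglycan-linked peptide by mass spectrometry.

For now, describe the protein as tightly wall-associated, consistent with sortase-mediated anchoring, and state that strong non-covalent association remains possible. If the mutant shows a shift, report sortase-dependent or motif-dependent anchoring, according to which mutant you made. Claim to have demonstrated the bond itself only after chemical analysis.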